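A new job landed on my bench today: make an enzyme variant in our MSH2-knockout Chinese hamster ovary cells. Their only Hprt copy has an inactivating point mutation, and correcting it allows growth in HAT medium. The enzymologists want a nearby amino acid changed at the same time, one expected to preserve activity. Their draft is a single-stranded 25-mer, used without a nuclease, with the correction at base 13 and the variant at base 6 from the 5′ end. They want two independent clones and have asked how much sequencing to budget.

The budget depends on how often base 6 travels with base 13. Being on one molecule doesn't ensure that, since as few as eight nucleotides may reach the genome. An unidentified endonuclease seems to remove the 5′ arm once the oligo has annealed, and any cut between my two changes throws away the variant. The cell would still grow in HAT, so I could get healthy plates of mostly useless colonies.

The real decision, then, is which bonds to protect. I want three consecutive phosphorothioates immediately 3′ of the variant: **6–7, 7–8 and 8–9**. Protecting the tip would leave the relevant bonds open. Moving the block inward would allow a cut between it and the variant. A terminal acridine might give me more colonies, but hardly a better proportion.

First, I'll order the oligo with those three linkages, phosphodiesters elsewhere, ordinary DNA at base 6 and a locked nucleic acid at base 13. I'll also order a control lacking only the phosphorothioates.

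Second, I'll transfect both in parallel and seed extra dishes. The outer mismatch costs colonies even in repair-deficient cells, and separate transfections will give me independent clones.

Third, I'll count HAT-resistant colonies per cell and sequence some from each oligo to estimate p, the share with both changes. I'll choose between the oligos on yield multiplied by p.

Fourth, I'll find the smallest n giving a 95% chance of at least two successes:

1 − (1 − p)^n − np(1 − p)^(n − 1) ≥ 0.95.

At p = 0.7, that is five colonies, whereas at 0.1 it is 46. I'll pencil in ten after the pilot and freeze spares.

That budget is provisional. Support for this placement comes from one mouse locus and a change at base 5, so I need my own p for hamster cells and this spacing.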